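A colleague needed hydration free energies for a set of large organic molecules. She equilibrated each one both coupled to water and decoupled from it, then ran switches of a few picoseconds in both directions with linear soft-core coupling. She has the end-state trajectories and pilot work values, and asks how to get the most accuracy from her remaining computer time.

Keep soft-core, but switch with enveloping distribution sampling, using negative s and a moving offset:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

From the end-state means μ and standard deviations σ of ΔU = U_B − U_A (coupled minus decoupled), set E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Linear coupling expels water late and irreversibly. Here, lingering water strengthens the coupling, pulling ΔU toward E, so cavities open earlier and dissipate less. Count the changing offset in the work, and add E(1) to the A-to-B Bennett estimate.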